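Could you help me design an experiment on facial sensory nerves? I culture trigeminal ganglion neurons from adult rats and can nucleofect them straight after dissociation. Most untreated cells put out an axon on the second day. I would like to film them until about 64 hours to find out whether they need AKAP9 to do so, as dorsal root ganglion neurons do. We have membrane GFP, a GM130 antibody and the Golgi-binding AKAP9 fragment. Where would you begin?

Most people would reach for the fragment, since it displaces AKAP9 within a day. In dorsal root ganglion neurons, however, it reduces viability too much for extended filming. Deaths then masquerade as failed initiation, and the cells left may be those expressing least. I would build your movies around CRISPR knockout.

First, nucleofect membrane GFP and a BFP-marked Cas9 construct against AKAP9, using 0.5–1 µg of each, and refresh the medium two hours later. Run a non-targeting guide and, ideally, a second targeting guide.

Next, stain sister dishes for AKAP9 and GM130 at 48 hours. Knockout lowers the protein by then in dorsal root ganglion neurons, but both that speed and the fragment's tolerability need checking in trigeminal cells.

Then image every 10–20 minutes from 24 to 64 hours. Have a blinded colleague score, for each animal, the proportion of viable, initially axonless, marked neurons that form a sustained axon. Tally deaths separately and confirm that survival matches controls.

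Finally, use your fragment for 24-hour staining or brief EB3 movies near 36 hours to test the Golgi pool's contribution.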